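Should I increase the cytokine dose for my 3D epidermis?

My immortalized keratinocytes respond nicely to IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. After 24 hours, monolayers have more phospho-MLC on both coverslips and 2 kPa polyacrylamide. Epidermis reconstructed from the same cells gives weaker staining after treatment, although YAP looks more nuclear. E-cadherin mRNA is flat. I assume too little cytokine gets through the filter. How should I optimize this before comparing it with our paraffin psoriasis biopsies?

Best answer: Keep your dose for now, because a drop is the expected response in reconstructed epidermis. Monolayers go the opposite way even on very soft substrates, so your 2 kPa result does not predict tissue. One unproven explanation is that monolayers pull on matrix adhesions, which inflammation enlarges, whereas suprabasal cells rely on junctions, which it weakens. Impaired differentiation may contribute too.

1. Establish that stimulation worked. Look for IL-8, CCL20 or IL-36γ induction in the tissue and a phospho-MLC rise in monolayers treated alongside it.
2. Learn the untreated pattern. Phospho-Ser19 is usually cytoplasmic and mostly basal, while phospho-Thr18/Ser19 rings spinous and granular cells. Treatment should weaken both and break up the rings.
3. Quantify mean epidermal intensity minus background, then look at individual layers and ring continuity. Divide treated values by controls from the same model. Use separately grown cultures to estimate the effect, as there is no accepted fold change.
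4. Stain E-cadherin, β-catenin and keratin 10, adding a 48-hour sample, when junctional protein loss is clearer. Flat mRNA does not mean intact junctions.
5. Calculate YAP as (nuclear mean − background)/(adjacent cytoplasmic mean − background). Like junction disruption, a higher ratio occurs in both models and does not imply more phospho-MLC.
6. If you use inhibitors to separate junction and motor effects, include inhibitor-only controls. Blebbistatin and Y-27632 themselves disturb junctions and raise nuclear YAP in monolayers. KD025 at 20 μM can protect junctions and restrain YAP in inflamed tissue with little change in diphosphorylated MLC, though it may have targets besides ROCK2.
7. Compare biopsies mainly by border fragmentation, because handling alters phosphoprotein intensity.

Support for this reversal is mostly immunostaining in a single line, so replicate it in yours. It establishes neither tissue force nor Rho activity, and other stimuli, times or epithelia need their own tests.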